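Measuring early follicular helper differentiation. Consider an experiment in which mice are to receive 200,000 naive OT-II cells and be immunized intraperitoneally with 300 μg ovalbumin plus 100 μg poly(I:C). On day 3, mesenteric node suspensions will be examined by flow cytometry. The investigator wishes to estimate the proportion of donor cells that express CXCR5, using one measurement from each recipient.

Transfer size matters in this system when the outcome is the day 3 α4β7+ fraction, which is higher in mesenteric nodes after 50,000–200,000 cells than after 5,000. That measurement requires a 5,000-cell group harvested alongside, with the difference reported.

Here, however, the outcome is CXCR5, whose frequency in nodes shows no detectable dependence on these doses on day 3 or 5. No extra group is needed. Transfer the 200,000 cells, divide CXCR5+ donor cells by all donor cells in each mouse, and report the mean percentage with its confidence interval.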